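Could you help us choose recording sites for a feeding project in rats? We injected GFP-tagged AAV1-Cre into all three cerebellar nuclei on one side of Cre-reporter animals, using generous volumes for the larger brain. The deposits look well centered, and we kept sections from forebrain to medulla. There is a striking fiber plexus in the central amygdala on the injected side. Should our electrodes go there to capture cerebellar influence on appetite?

Hold off on the implants until you know whose fibers those are. The parabrachial nucleus surrounds the superior cerebellar peduncle and projects heavily to the ipsilateral central amygdala. Virus can infect it even when the deposit looks confined, probably by flowing along that tract.

Follow the peduncle forward through your sections and examine all of the parabrachial nucleus, including its external lateral part. Reporter signal alone won't settle the matter, because these neurons also receive cerebellar input. Photograph their nuclear GFP using the same settings as for the deposit and ventrolateral thalamus. Brightness approaching the deposit's points to direct infection, whereas faint, thalamus-like signal fits synaptic transfer.

Set aside rats with substantial infection or strong labeling of parabrachial outputs, which includes that plexus. Repeat with smaller, more dorsal injections, accepting that you may miss some real targets. Before committing electrodes, put a retrograde tracer in the amygdala and look for cerebellar nuclear somata.

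The evidence for this leak is qualitative and comes from mice. No safe volume is established, so inspect each new rat too.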